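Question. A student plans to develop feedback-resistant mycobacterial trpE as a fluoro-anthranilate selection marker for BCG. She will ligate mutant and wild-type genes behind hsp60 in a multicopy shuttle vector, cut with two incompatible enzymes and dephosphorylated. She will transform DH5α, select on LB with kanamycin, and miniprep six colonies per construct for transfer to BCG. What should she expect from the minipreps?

Model answer. Vector self-ligation should be minor, given the incompatible, dephosphorylated ends.

More significant is that an enzyme freed from end-product control will be made in an intermediate host. Unchecked activity can disturb that host's metabolism, so that colony formation selects against the intended construct.

Because hsp60 is active in E. coli, mutant TrpE could deplete chorismate or accumulate anthranilate there. She should expect correct wild-type plasmids but possibly no correct mutants, and might wrongly abandon a usable marker.

Feedback-resistant trpE under this promoter can fail outright in DH5α, even on rich medium. Toxicity is the probable explanation, though it is unproven, and extra minipreps are unlikely to help. She should desalt most of the mutant ligation, electroporate it directly into BCG, and spread the entire recovery on 25 µg/mL kanamycin. About three weeks later, she should identify positives by PCR across a vector-insert junction and sequence amplicons covering the promoter and gene, without returning the plasmid to E. coli.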